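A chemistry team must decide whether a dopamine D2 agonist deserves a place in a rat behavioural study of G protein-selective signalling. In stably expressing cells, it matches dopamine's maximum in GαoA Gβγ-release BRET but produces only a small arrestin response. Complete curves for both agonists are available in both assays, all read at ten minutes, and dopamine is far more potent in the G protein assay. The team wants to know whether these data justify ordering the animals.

Selecting the compound on its plateaus could commit the study to an unbiased weak agonist. To see why, follow the signal from binding.

At concentration A, occupancy is A/(A + KA), where KA is the functional dissociation constant. Efficacy τ scales this into a stimulus, S = τA/(A + KA). A saturable sensor with unit slope reports S/(1 + S), giving:

Fractional response = τA/(τA + A + KA).

The plateau is therefore τ/(1 + τ). Amplification multiplies τ, so a hypothetical rise from 0.25 to 25 lifts the plateau from 20% to 96% without any bias. Expect full-height GαoA curves even from weak agonists.

Amplification multiplies dopamine's τ too, so subtracting logarithms cancels it. Fit each pathway globally, sharing the system maximum and slope, and calculate:

Δlog(τ/KA) = log(τ/KA) for the compound − log(τ/KA) for dopamine.

Advance the compound as G protein-biased only if this is significantly greater for GαoA than for arrestin. Check that conclusion, and judge efficacy, at the less amplified Gαi1. Evidence for saturation is mixed across laboratories, so test whether the weak agonist aripiprazole also reaches full height in your cells.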